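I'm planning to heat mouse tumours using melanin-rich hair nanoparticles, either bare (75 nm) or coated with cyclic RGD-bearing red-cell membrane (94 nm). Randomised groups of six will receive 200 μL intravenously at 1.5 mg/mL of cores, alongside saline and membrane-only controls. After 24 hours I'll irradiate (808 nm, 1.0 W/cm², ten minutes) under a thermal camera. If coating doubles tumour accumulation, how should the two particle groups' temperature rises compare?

Melanin absorbs 808 nm light and releases nearly all of that energy as heat, so the extra heating depends mainly on how much melanin lies in the illuminated tumour. The coat could confound your comparison if it changed absorption per core appreciably or held heat in. However, it is only about 10 nm of lipid and protein, essentially transparent at this wavelength, and heat crosses it in roughly nanoseconds. With doses matched by core mass, both preparations should heat almost equally per core delivered.

The coated group should therefore warm faster and reach a higher plateau, with up to about twice the temperature rise above the saline control. Subtract that background first, because the laser also warms untreated tissue. As a rough illustration, if saline tumours rise by 4°C and bare-particle tumours by 12°C, coated-particle tumours would approach a 20°C rise. Expect somewhat less than a full doubling of the excess if the outer tumour absorbs much of the beam or blood flow increases. The membrane-only group should resemble saline.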